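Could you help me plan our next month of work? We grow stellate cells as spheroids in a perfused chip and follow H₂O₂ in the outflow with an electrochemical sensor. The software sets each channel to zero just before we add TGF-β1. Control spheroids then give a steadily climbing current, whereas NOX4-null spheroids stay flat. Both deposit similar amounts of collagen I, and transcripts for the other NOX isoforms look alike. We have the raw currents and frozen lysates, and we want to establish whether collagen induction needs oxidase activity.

A trace zeroed before stimulation shows only the change in H₂O₂, so it looks equally flat whether production is steadily low or steadily high. NOX4-null cells can lose the induced rise yet make more at rest, with NOX1 supplying it at unchanged expression while the shared subunit p22phox increases.

1. Recover the absolute output first, because everything else depends on it. Calibrate the raw currents with H₂O₂ standards, subtract cell-free medium, and confirm specificity with catalase. Multiply concentration by flow per hour and divide by mg protein.
2. Compare both genotypes with and without TGF-β1. Low, flat knockout output indicates depletion, while high, flat output suggests another source.
3. Profile the remaining NOX and DUOX isoforms alongside CYBA (p22phox), NOXO1, NOXA1, RAC1 and the NOX2 partners. Confirm changes by immunoblot, and keep every detectable isoform as a candidate.
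4. Give the knockout diphenyleneiodonium, starting near 2.5 µM. Read H₂O₂ at 24 hours and collagen I and α-SMA at 48 hours. Loss of both peroxide and markers suggests another oxidase, but the drug inhibits other flavoproteins too, so check viability.
5. Silence the candidate with siRNA in the knockout, verifying depletion in the spheroids. Require both H₂O₂ and marker induction to fall. Begin transiently, because stable NOX4/NOX1 double knockouts may be hard to obtain.
6. Run single and combined knockdowns in unedited cells and a second line. If only the combination blocks induction, editing alone does not explain the redundancy.

Report redundancy if these tests agree, and consider oxidase independence only if collagen induction survives demonstrably suppressed output. Until then, say that NOX4 loss was insufficient to block it.

The evidence for this pattern is narrow and labs disagree, so let your own rates decide. Whether p22phox drives the extra activity is a hypothesis you could test by lowering it to control levels.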